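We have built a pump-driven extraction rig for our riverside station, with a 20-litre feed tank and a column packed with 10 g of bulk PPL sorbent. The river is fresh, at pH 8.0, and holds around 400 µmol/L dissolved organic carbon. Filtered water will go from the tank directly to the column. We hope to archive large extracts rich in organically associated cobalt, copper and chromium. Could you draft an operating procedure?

Add an acidification stage at the feed tank. A large column has the same weakness as a small cartridge: at pH 8, most ligands carry a charge and travel through with their metals. At pH 2 they are protonated, and about four times as much carbon stays on the bed. Even after some complexes dissociate, you should collect around twice the copper, four times the cobalt and tens of times the chromium.

1. Draw off some filtrate for dissolved organic carbon and total dissolved metals.
2. Mix trace-metal-grade HCl into the tank until a withdrawn sample reads pH 2.
3. Flush the column with methanol and then 0.01 M HCl.
4. Pump slowly. Each tank supplies about 8 mmol carbon, within the limit of about 1 mmol per gram of sorbent.
5. Wash with two column volumes of 0.01 M HCl, and dry the bed with nitrogen.
6. Elute with at least 50 mL methanol, finding the collected volume by weight.
7. Take a subsample to complete dryness. Add 1 M nitric acid with a rhodium internal standard, sonicate for 10–15 minutes and analyse by ICP-MS.
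8. Subtract a whole-rig blank, which can be substantial for chromium. Divide the extracted metal by the dissolved metal loaded to obtain recovery. UV-digest the water first if totals involve chelating resin, or cobalt may read severalfold low.

Recovery may still be only a tenth or so for copper and cobalt. The gains are established for few rivers, so commission the rig with replicate runs at both pH values, comparing yields and metal/carbon ratios. Reconsider the acid if you move to salinities of about 17 or higher, where copper and nickel recover at least as well without it.

Label the archive as material extractable by PPL at pH 2. Anyone studying intact complexes will also need extracts made at natural pH.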